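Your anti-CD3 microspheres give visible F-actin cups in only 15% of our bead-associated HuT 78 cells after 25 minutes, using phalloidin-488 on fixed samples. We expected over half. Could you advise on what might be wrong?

The likeliest problem is timing, since actin cups often peak within minutes and fade by 25. Briefly spin cells and beads together at about 1:1, incubate at 37°C, and fix at 2, 5, 10 and 25 minutes. Add warm formaldehyde directly to 4%, because pipetting disrupts conjugates.

Next, check surface CD3 by flow cytometry, as it can be low or variable in HuT 78. If so, thaw an earlier passage or sort CD3-high cells.

Run Jurkat E6-1 or primary T cells alongside, comparing early time points because both can engulf anti-CD3 beads. Good cups there implicate your cells, whereas failure in both points to the beads or staining. In that case, try fresh phalloidin and a fresh lot, or anti-CD3/CD28 beads.

Score from z-stacks against control IgG beads, since single planes miss cups above or below the cell. Check whether your HuT 78 cells engulf beads too, and count enclosed beads separately, as their cups may have already closed.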